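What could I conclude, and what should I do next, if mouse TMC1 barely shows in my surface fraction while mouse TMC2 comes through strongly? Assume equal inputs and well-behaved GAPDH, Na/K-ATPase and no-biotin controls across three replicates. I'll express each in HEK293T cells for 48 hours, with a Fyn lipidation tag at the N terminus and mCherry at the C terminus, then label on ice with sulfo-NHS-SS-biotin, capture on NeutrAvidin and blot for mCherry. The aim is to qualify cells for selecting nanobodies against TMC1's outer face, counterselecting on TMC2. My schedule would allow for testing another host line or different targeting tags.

A band in the NeutrAvidin eluate registers mCherry-bearing protein recovered through biotinylated amines. To read its strength as surface abundance, the protein must reach the plasma membrane, present reactive lysines outside, and survive extraction and capture. Comparing TMC1 with TMC2 assumes that the later steps are about equally efficient for both.

Which steps do the controls cover? Equal inputs argue against poor expression or solubilization of TMC1. GAPDH argues against leaky cells inflating TMC2, the no-biotin sample excludes sticking to the beads, and Na/K-ATPase shows that the chemistry worked. Three replicates make a handling accident unlikely.

But does anything show that TMC1 would label well if it were on the surface? The paralogs differ in their extracellular sequences, and lysines can be buried, shielded by glycans or held close to the membrane. A faint band could therefore mean either intracellular retention or surface protein that labels poorly. Counting predicted outer lysines would not establish their accessibility. Nor would a rim of mCherry settle it, since fluorescence near the membrane does not show that the loops face the medium.

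The distinction matters because nanobodies do not need reactive lysines. Changing hosts or targeting tags with the same readout could discard usable cells, then reject every alternative for the same chemical reason.

You could conclude only that TMC1 is poorly recovered by surface biotinylation. Keep the host and Fyn tag for now, and insert a small epitope such as HA at matching extracellular positions in both proteins, trying two positions because an insertion can itself be hidden or disturb trafficking. Stain live cells on ice and compare them by flow cytometry at matched mCherry, excluding dead cells and using the HA-free constructs as background.

If TMC1 stains clearly, proceed to selection with the original constructs, even if TMC2 is brighter. If TMC1 stays near background at both positions while TMC2 stains, poor surface delivery becomes the likely explanation, and your spare time should go to another host or targeting tag.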